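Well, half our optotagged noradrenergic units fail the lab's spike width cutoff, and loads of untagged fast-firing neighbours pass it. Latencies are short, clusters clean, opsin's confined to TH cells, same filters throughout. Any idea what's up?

Most likely nothing is wrong with your units, and the cutoff just doesn't separate these cell types. Ordinary spikes stretch as a whole, so slow ones pass, while noradrenergic spikes can be narrow or unnotched but tend to have a late trough relative to their first phase. Width also depends on electrode position, and a threshold inherited from other electrodes or filters may transfer badly, even if your own settings never changed. With short latencies, clean clusters and specific expression, I'd trust the tagging.

Four quick checks on the existing data should settle it:

- With each mean waveform's main peak upward, divide onset-to-trough time by onset-to-zero-crossing time, which cancels the stretching. Above about 1.7 suggests a candidate, but that cutoff is provisional and may not suit your nucleus or setup, so check whether and where your tagged units separate.

- Compare spontaneous and light-evoked waveforms. A correlation above about 0.9, with reliable, low-jitter responses through a train, argues against light artefacts or indirect drive.

- Overlay the width markers on a dozen mean waveforms from each group, using the largest channel. Inverted or triphasic spikes can fool the code, and a cutoff defined for total duration won't work for trough-to-peak measurements.

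- Plot width against firing rate, coloured by tagging. I'd expect overlapping widths, with tagged cells mostly below about 5 Hz.

If the tagging holds up, keep all the tagged units and report width descriptively. For untagged recordings, use the ratio if it separates them, together with location, slow firing, a burst and pause after salient stimuli, and clonidine suppression, validated against your tagged set. Show the lab that plot too, since earlier datasets selected on width alone may include those fast neighbours.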